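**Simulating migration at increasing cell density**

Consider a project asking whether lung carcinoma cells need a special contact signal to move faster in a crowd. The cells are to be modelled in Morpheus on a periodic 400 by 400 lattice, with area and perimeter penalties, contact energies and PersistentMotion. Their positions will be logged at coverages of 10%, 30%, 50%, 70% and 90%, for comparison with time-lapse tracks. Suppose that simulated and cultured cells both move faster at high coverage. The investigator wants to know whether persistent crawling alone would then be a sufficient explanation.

The usual approach is to overlay the speed curves and accept the model if they agree, but this overlooks a setting that reverses the simulated trend. With PersistentMotion in 2D, speed rises with density in the absence of a connectivity constraint and falls in its presence. The probable reason is that unconstrained cells break into pieces and move through their neighbours, although jamming by the constraint may also contribute. The work should therefore be designed as a paired series.

First, prepare a second model file that differs only by the addition of ConnectivityConstraint. Do not retune other parameters, as that would confound the comparison. Establish that a cell alone on the lattice still migrates, and then run both files at all five coverages.

Second, remove the equilibration period and correct positions for boundary crossings. Calculate speed as |r(t + 50) − r(t)|/50, where r is the centroid position and t is time in Monte Carlo steps. Average over cells and times at each coverage.

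Third, calculate the directional autocorrelation, which is the mean dot product of unit movement directions a lag τ apart. Fit φ·exp(−τ/τp) to the nonzero lags, with φ as a free amplitude, and accept the persistence time τp only if the curve follows the points. Compare its density dependence with that of the cultures. The unconstrained model gains no persistence as it speeds up, so it cannot account for cells that gain both.

Fourth, look for splitting and crossing in frames saved close together, giving every cell its own colour. Count the pieces of each cell, remembering that one straddling a periodic edge may be whole. Local streams are no evidence of a correct model, since they also appear when the density trend is wrong.

Finally, set the two speed curves side by side. Retain a speed-up that is still present with connectivity enforced, and investigate its mechanism. If it is absent, report it as dependent on the connectivity setting and do not use it to argue that a contact signal is unnecessary.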